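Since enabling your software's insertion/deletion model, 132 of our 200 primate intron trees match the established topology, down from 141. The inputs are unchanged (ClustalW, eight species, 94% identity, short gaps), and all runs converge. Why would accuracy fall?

My best bet is that the model is giving weight to alignment errors. ClustalW squeezes unrelated bases into shared columns, which a column-by-column indel model must explain with false histories. Even at 94% identity with short gaps, that can leave it slightly behind treating gaps as missing. However, a drop of nine could also be chance. I'd check in this order:

1. Test whether the drop is real. Count the loci that changed in each direction and run an exact McNemar test. Nine losses with no gains is convincing, whereas 25 losses with 16 gains is not.

2. Look for alignment bias. Realign with MAFFT L-INS-i or PRANK and rerun both models to see whether that helps, especially if the newly mismatched trees resemble their ClustalW guide trees, which steer gap placement. Avoid using the established topology as the guide, which would bias the comparison.

3. Check how gaps are counted. If the model treats each gap position independently, one five-base deletion counts five times. Losses concentrated in loci with longer gaps suggest this, and coding each indel as one binary character fixes it.

4. See which branches change. Incomplete lineage sorting makes some primate gene trees truly differ from the species tree, including roughly 30% for human, chimpanzee and gorilla, so mismatches at short branches may be correct.

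For topology from these ClustalW alignments, or if the drop persists after realigning, keep the substitution-only trees and combine them with ASTRAL, or examine the disputed loci in BAli-Phy, which estimates alignment and tree together. Judge relative branch lengths separately, since the indel model may still estimate them better if gaps are mostly one or two bases.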